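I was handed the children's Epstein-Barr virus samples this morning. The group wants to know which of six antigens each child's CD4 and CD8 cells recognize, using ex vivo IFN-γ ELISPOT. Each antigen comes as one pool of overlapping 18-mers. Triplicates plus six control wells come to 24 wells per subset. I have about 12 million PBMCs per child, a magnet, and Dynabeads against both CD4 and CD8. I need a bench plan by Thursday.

Ordinarily I would divide the sample, deplete a different subset from each portion, and bin the beads, but that throws away half of each subset and leaves me just 12 wells apiece. The CD8 cells in that bin would have worked. Even with beads attached and no extra presenting cells, they make about as many spots as a CD4-depleted preparation. So I will separate only once.

1. I will count the cells and put the 12 million in 2 ml of PBS containing 2% serum.
2. I will add five to ten washed anti-CD8 beads for every expected CD8 cell, then rock the tube for 20 minutes at 4°C.
3. Whatever escapes the magnet gets a second pass and a spin. That pellet is my CD4 fraction.
4. Whatever sticks gets two washes and becomes my CD8 fraction, beads and all.
5. Each fraction goes into N/(5 million) ml of medium, where N is my starting count. That makes 2.4 ml, or exactly 24 wells of 100 µl, with nothing spare.
6. My final concentration per peptide will be 3.3 µg/ml for CD8 and 0.33 µg/ml for CD4.
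7. After 24 hours of incubation, I will score spots per 500,000 starting PBMCs.

I must keep those doses apart. The low one can erase CD8 responses to 18-mers, and the high one may reduce CD4 counts roughly threefold. Putting CD4 cells on beads may cost about as much. Neither CD4 figure is well established.

First, then, I will use known responders to titrate both fractions with matched DMSO and to check bound CD8 cells against CD4-depleted PBMCs from equal inputs. I also want flow cytometry to show CD8 depletion above 95%. My controls will include common viral CD8 epitopes, though some children will not respond, and I will treat borderline counts cautiously.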